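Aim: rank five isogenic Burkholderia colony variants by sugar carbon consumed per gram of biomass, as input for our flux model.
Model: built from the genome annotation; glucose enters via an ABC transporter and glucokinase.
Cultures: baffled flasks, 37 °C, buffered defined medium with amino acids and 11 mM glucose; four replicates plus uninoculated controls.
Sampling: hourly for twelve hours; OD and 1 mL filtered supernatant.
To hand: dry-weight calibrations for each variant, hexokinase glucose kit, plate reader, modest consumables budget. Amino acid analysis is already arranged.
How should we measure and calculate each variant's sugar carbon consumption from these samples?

A hexokinase kit reports how much glucose remains. Treating its disappearance as consumption works in organisms such as E. coli, where glucose leaving the medium has ordinarily entered the cell. Does that hold for Burkholderia?

It may not. Many members of the genus oxidize glucose in the periplasm to gluconate and then 2-ketogluconate, which can accumulate outside and be taken up later. The kit sees neither. A variant that oxidizes glucose quickly would therefore look like a heavy consumer while much of that carbon remained in the flask. The annotated transporter and glucokinase show that one route is available without excluding the other, and the buffer could hide the telltale acidification.

Would the error cancel among isogenic variants? Colony variants often differ in regulation, so oxidation could vary enough to reorder them. Other worries are already covered: individual dry-weight calibrations handle differences in light scattering, uninoculated flasks reveal evaporation and abiotic loss, and the amino acid analysis accounts for the other carbon supply.

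Could an endpoint avoid the problem? Only if all five had reabsorbed the acids by then, which glucose readings cannot establish. Measuring gluconate alone would also leave doubt, since it may already have become 2-ketogluconate. Fortunately, a millilitre is enough for all three compounds at plate scale.

Measure glucose with the kit, gluconate enzymatically, and 2-ketogluconate by a colorimetric assay such as o-phenylenediamine derivatization, with standards prepared in your medium. To contain costs, first assay the acids in every variant at early, middle and late points of glucose depletion. If they are negligible beside the glucose lost, glucose alone will serve. Otherwise, assay them throughout and add oxidation, secretion and reuptake to the model.

For each flask, subtract the rise in both acids from the control-corrected fall in glucose, all in mmol per litre, and multiply by six. Divide by the dry biomass gained per litre over the same interval, using comparable exponential growth windows. Rank the variants on that net mmol of sugar carbon per gram, with uncertainty from the four replicates.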